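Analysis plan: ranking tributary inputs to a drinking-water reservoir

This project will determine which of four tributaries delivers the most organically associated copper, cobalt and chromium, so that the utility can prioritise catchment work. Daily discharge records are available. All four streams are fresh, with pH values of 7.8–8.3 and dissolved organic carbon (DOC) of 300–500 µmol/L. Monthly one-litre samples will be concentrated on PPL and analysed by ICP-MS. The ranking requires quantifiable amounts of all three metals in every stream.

All samples should be acidified to pH 2 before extraction. Loading at stream pH would avoid acid dissociation, but most ligands would remain charged and pass through with their metals. Chromium could then lie so near the blank that its ranking would reflect noise. Protonating the ligands raises organic matter retention roughly fourfold, more than repaying the dissociation. We therefore anticipate about twofold more copper, fourfold more cobalt and tens of times more chromium.

**Extraction.** We will filter each sample, reserve aliquots for DOC and total dissolved metals, and adjust the remainder to a verified pH of 2 with trace-metal-grade HCl. A 1 g cartridge, conditioned with methanol and then 0.01 M HCl, will be loaded slowly with no more than about 1 mmol carbon. It will be rinsed with two cartridge volumes of 0.01 M HCl, dried under nitrogen and eluted with at least 5 mL methanol. Weighing will give the eluate volume. A fully evaporated aliquot will be redissolved in 1 M nitric acid containing rhodium internal standard and sonicated for 10–15 minutes before measurement.

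**Validation.** Evidence for the expected gains is limited, so one representative water will first be extracted in replicate at natural pH and pH 2. We will compare blank-corrected yields and metal/carbon ratios, paying particular attention to chromium blanks. Inorganic spikes will test for metal redistribution and chromium(VI) reduction. Recovery will be extracted metal over total dissolved metal loaded, with UV digestion before any chelating-resin totals so that cobalt is not underestimated.

**Ranking.** Blank-corrected metal in the whole eluate, divided by the water volume loaded, will give a concentration. This will be multiplied by each month's discharge volume and summed over the year. Tributaries will be ranked by annual load of metal extractable by PPL at pH 2. Because only about a third of the carbon may be captured, and native complexes may change, these loads will not be presented as the entire organically bound input.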